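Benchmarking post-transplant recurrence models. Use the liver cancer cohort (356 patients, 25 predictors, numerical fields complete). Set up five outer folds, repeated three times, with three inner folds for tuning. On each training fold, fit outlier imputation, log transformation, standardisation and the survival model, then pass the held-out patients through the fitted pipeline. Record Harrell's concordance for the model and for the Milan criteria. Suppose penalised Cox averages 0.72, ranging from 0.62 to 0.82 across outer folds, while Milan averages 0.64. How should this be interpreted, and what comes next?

The first question is whether 0.72 is an honest held-out estimate. Standardising on the whole cohort would let test patients influence the model, but here imputation, transformation and scaling are fitted on training folds, and tuning is confined to inner folds. That route for leakage is closed, and leaked means and variances would be unlikely to produce a gain of 0.08 anyway.

The spread from 0.62 to 0.82 might suggest an unstable model. However, each outer fold contains about 71 patients, of whom only a minority will have a recurrence. With roughly 10 to 15 events per fold, sampling error in concordance could easily be 0.06 to 0.08, so this range across fifteen folds is unremarkable. It is not a confidence interval, and the lowest fold should not be set against Milan's average, because Milan also varies between folds. The informative quantity is the difference on the same patients.

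The comparator also affects the meaning of the gain. Milan is binary, so many patient pairs are tied and receive half credit, while a continuous score can rank them. Some of the advantage may therefore come from finer use of tumour size and number. That is still a real improvement over Milan, although it does not show that all 25 predictors contribute.

The result supports moderate discrimination by penalised Cox, probably better than Milan by about 0.08 in this cohort. The next step is to estimate the paired difference with uncertainty that respects the overlapping folds, for example by bootstrapping patients through the whole procedure while keeping copies of a patient in the same fold. Calibration and net benefit at a relevant horizon should follow, along with comparison against a simple continuous tumour-burden model. The pipeline can then be refitted on all 356 patients, frozen and validated externally. Any version intended for candidate selection must use only predictors available before transplantation.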